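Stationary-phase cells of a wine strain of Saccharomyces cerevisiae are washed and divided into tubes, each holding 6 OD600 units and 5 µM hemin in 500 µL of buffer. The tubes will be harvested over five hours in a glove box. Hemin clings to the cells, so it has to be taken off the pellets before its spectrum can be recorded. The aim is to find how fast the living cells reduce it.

Begin with what the spectrophotometer sees. Of the recovered heme T, an amount R was reduced during incubation, and an amount X during extraction. Both absorb identically at 557 nm. Dithionite reduces everything, so blanked, baseline-corrected peaks give:

A557 before dithionite / A557 after = (R + X) / T.

We want R/T. No established correction supplies X, so the handling must keep it small. Putting the standard 40% pyridine reagent on cells makes X grow, probably as reductants escape through damaged membranes. At 10–20%, the signal holds fairly steady even in NaOH. It follows that cells should meet only weak pyridine, and only briefly.

Using deoxygenated reagents without ferricyanide, give each pellet 1–2 minutes in 600 µL of 10% pyridine in 0.2 M NaOH, then spin immediately. With the cells gone, bring 500 µL of extract to 20% using 125 µL of phosphate-buffered saline and 375 µL of 40% pyridine in 0.2 M NaOH. Seal it and scan four times within 15 minutes before adding dithionite.

Agreement shows that X has stopped growing, but cannot prove it is zero. Therefore, take the rate from the slope of percent reduced against incubation time.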